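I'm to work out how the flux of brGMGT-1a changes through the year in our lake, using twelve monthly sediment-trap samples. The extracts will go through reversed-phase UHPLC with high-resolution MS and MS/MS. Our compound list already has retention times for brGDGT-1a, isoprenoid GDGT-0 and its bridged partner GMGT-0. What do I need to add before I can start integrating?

I need the right window. Bridged isoprenoids run a few minutes ahead of their unbridged partners, but copying that would put me too early. On one reversed-phase method, brGMGT-1a gives two maxima about 0.4 and 0.7 minutes after brGDGT-1a, and bench experience indicates that lake extracts keep this order.

I'll find brGDGT-1a at m/z 1022.010, then search m/z 1019.994 within 3 ppm, taking the next minute first and the whole trace afterwards. Since brGDGT-1b shares that mass, I'll compare each candidate's MS/MS with published spectra and integrate both maxima if both match.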